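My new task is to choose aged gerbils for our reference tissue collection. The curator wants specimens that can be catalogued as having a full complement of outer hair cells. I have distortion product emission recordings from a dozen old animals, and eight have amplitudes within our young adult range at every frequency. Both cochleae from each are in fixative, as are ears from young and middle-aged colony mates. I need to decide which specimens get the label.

Picking those eight would be quick, but the label promises cell numbers, and I have only measured sound. Old mice can keep near-normal emissions after losing around half, or even three quarters, of the outer hair cells at the matching place. The evidence is narrow, being from males of one strain, and I can only learn whether gerbils do this by looking.

I'll whole-mount one recorded ear per candidate, plus the younger references, and stain for myosin VI and with phalloidin. Fields must run from apex to base at logged distances, because the apex may empty while the base looks perfect. I'll count outer and inner cells separately over 100 micrometers and sample more where gaps cluster. For each position, I'll compute percent survival as 100 × aged density / mean young density.

If a sparse region survives checks of position and nearby fields, that ear loses the label however strong its emissions were. The undissected partner ears will be catalogued as "Emissions maintained at tested levels; survival unassessed; substantial loss not excluded."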